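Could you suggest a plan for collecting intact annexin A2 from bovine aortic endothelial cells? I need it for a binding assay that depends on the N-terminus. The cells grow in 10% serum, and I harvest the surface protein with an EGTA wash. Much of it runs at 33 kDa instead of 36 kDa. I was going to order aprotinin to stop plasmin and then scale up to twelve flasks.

Aprotinin alone may barely help. That band can come mainly from a chymotrypsin-like activity, probably in your serum, while plasmin produces a fragment of almost the same size. Inhibit one and the other keeps cutting. Strip the old surface protein with EGTA, then culture for up to 24 hours with both 30 µM fresh chymostatin and 0.66 µM α2-antiplasmin before harvesting. This rests on one endothelial line, so first compare neither, each and both inhibitors on a C-terminal blot. Scale up when almost nothing runs below 36 kDa.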